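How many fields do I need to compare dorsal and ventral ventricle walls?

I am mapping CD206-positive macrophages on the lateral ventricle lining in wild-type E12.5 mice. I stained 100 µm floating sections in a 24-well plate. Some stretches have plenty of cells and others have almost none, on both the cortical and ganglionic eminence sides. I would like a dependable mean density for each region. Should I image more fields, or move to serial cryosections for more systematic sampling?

Change the preparation before you add fields. Nearly empty stretches beside well-populated ones are typical of tissue stained bare. These macrophages merely cling to the lining, and processing strips them unevenly, so neither averaging nor multiplying by a constant recovers the true density.

Cryosections will not rescue you. Although the slide holds the wall, surface cells still come loose and heap up on the glass, lowering your count and creating false floaters. You need a layer of gel over them before staining begins.

1. Fix the brain, trying 4% paraformaldehyde first, and cast it in agarose without opening the ventricles.
2. Slice at around 500 µm on a vibratome.
3. **Embed every slice a second time** by gently dripping agarose over it. Try 2–3% low-melting agarose cooled to about 37°C. The original block only surrounded the brain, whereas this coat covers the newly opened lining. Skip any avoidable washes and transfers until it is on.
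4. Rest a coverslip on top and take it off once the gel is firm.
5. Stain the encased slice for CD206 and ZO-1, plus Iba1 since you have no reporter. Test incubations of one to three days.
6. Acquire confocal stacks in the slice interior, avoiding the cut faces. Plot intensity against depth and use only the evenly stained range.
7. For each region, divide attached cells by the ZO-1-outlined surface area. List loose luminal cells separately, and express any cells inside the wall per volume.

Stage the embryos carefully, because surface density drops steeply by E13.5. Remaining gaps, clumps or cells on the glass should make you suspect displacement.

Support for this method comes from a single lab, and Iba1-based counts and deep regions such as your ventral wall need their own checks. Two-photon imaging in vivo reaches only superficial areas, so borrow some reporter embryos and photograph the same ventral fields before and after staining.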